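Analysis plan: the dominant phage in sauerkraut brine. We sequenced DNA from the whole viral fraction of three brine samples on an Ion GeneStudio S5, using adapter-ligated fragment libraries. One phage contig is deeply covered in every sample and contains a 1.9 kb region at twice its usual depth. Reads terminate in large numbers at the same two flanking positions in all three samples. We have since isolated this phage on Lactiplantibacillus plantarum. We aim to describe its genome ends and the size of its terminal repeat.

**Rationale.** The community reads will nominate the ends, and run-off Sanger sequencing of the isolate will establish them. Read edges and coverage come from the same fragments, so poor recovery of terminal DNA displaces both inward. Three samples prepared alike can share that displacement. With Ion Torrent fragment libraries, a convincing peak can sit about 75 bp inside the real end, even when the opposite peak is correct.

**Candidate positions.** We will first verify that reads bridge the contig ends, as expected when direct repeats collapse into a circle. At every position, we will divide average depth in the 100 bp ahead by average depth in the 100 bp behind. We will require a local maximum above 1.8 followed by a minimum below 1/1.8, each with one window exceeding 1.8 times this contig's mean depth. We will then count read edges and select the tallest peak near each boundary.

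**Deciding measurement.** For each candidate, we will place an outward-facing primer 150–250 bp inside the repeat. We will sequence DNA from purified virions without amplification and inspect the trace well beyond the expected stop. Because one repeat copy ends while the other leads into the genome, the signal should roughly halve, with an extra, untemplated A at the transition. We will assign the terminus to the base before that A. Both ends will be tested regardless of the first result, and the repeat length will be recalculated from them.

**Reporting if confirmation fails.** Any unconfirmed end will be described as approximate and possibly some 75 bp further out, and the repeat length as a likely minimum. We will derive no error margin from peak width or agreement among samples. Verified termini of a close relative, if available, will be checked for signs of a shortfall.

**Limits.** The 75 bp figure has thin support, its cause is unknown, and it may differ for our preparation. We will neither add it to coordinates nor treat it as a maximum.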